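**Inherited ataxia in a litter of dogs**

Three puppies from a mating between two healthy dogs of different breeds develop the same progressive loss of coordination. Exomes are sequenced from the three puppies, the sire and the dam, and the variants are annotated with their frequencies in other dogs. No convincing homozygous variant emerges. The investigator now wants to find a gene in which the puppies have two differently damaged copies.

Begin with the puppies. Across all genes, list those in which all three share at least two rare heterozygous coding or splice-region variants. Then use the parental genotypes to phase and rank, placing pairs with one variant from each parent first. Making that pattern a requirement would silently delete the causal gene whenever the caller missed one parent's allele, as happens most often beside repeats. Keep any shared variant called in neither parent, and inspect both parents' reads, even under a confident reference call. Alternate reads resembling the puppies' support inheritance, while thin coverage leaves the question open.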